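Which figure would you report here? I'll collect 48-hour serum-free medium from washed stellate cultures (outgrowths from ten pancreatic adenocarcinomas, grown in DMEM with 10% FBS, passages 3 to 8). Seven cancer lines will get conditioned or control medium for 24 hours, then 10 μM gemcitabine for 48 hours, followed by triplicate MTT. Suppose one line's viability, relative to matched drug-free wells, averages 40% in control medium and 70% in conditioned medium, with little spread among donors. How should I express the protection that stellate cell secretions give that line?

I see gemcitabine reducing the MTT signal by 60% in control medium and 30% in conditioned medium. Each has its own drug-free reference, so a proportional effect of the medium on dye reduction cancels.

Could the conditioned medium simply be spent, slowing division and blunting an S-phase drug? As a rough estimate, a million stellate cells in 10 mL might use 10 to 20 μmol of glucose in 48 hours, against 250 μmol in high-glucose DMEM or 55 μmol in low-glucose DMEM. Exhaustion seems unlikely at ordinary volumes. If the drug merely arrested growth, moving from 40% to 70% would require untreated cells to drop from about 1.3 doublings to 0.5 during exposure. That would leave the drug-free conditioned wells with at least 40% or so fewer cells, which should be obvious in the raw readings. Stellate medium more often supports cancer cell growth.

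I also wonder about tumour epithelium carried over in the outgrowths. It generally competes poorly with stellate cells in serum-containing DMEM and is diluted out by passaging. To explain this result, it would have to persist in substantial and similar amounts across ten donors at passages 3 to 8. The small spread argues against that, so I'd credit the stellate cells.

I would report that conditioned medium raised relative viability from 40% to 70%, a gain of 30 percentage points, which halves gemcitabine's effect. If you want a single protection figure, it is 50%, calculated as (70 − 40)/(100 − 40). I'd calculate it for each donor and describe it as a 50% reduction in gemcitabine-induced loss of MTT viability in that line, at 10 μM for 48 hours. I wouldn't call the 1.75 ratio fold resistance, since that suggests a shift in IC50.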